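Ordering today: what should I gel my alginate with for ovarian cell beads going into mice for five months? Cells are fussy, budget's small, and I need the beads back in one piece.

I'd use 50 mM calcium chloride plus 1 mM barium chloride. That little barium makes beads much more resistant to swelling and weakening over months, most cells tolerate it, and both salts are cheap. Spend the money on sterile, low-endotoxin alginate with at least 60% guluronate, because the benefit depends on high G content.

- Suspend the cells in 1.5 to 2% alginate and aim for beads around 500 micrometers across.
- Buffer the bath with 10 mM HEPES at pH 7.2 to 7.4, and bring it to about 300 mOsm with roughly 150 mM mannitol.
- Gel for 5 to 10 minutes, then wash three times in saline containing 2 mM calcium chloride.
- Keep phosphate, citrate and EDTA out of the bath and washes because they strip calcium, and avoid sulfate, which precipitates barium.

Barium is toxic, so it needs to be covered by your animal protocol and waste arrangements. If that is a problem, or your cells dislike it, use 50 mM strontium chloride, which is gentle and generally more durable than calcium. Calcium alone is fine for short studies, but I wouldn't rely on it for five months.

In rats, some calcium-gelled implants lose estradiol output from the second month, possibly through calcification, while others hold steady. This may not apply to your beads, but if output matters, track estradiol throughout and try strontium if it fades.

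Before implanting, culture a small batch for a week and check viability, estradiol output and bead diameter. At retrieval, use calcium-containing saline rather than PBS so you don't weaken the beads at the last step.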